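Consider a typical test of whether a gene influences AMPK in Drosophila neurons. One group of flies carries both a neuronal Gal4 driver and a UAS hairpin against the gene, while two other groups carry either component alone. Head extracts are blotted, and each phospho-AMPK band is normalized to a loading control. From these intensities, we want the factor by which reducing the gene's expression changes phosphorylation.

Let B be the driver-only signal, H the factor due to expressing a hairpin, and G the factor due to losing the gene. Treating the effects as multiplicative, the knockdown signal is K = B × H × G.

The customary ratio K/B thus equals H × G. It gives G only when H is 1, yet H can be roughly 2 to 3. Undriven flies lack H, a second hairpin includes it again, and qPCR does not measure it.

Isolating G requires flies with H alone, which means the same driver expressing a hairpin with no fly target. Their signal is N = B × H. Hence **H = N/B and G = K/N**. Test K against N and give the ratio's confidence interval.

The cancellation assumes comparable lines, so match background, vector, hairpin type, insertion site, rearing and gels, and check total AMPK. Estimate remaining variation with two or three driven hairpins against unrelated genes. Only a rise clearly beyond that variation suggests specificity, which a mutant can confirm. Because evidence on H is sparse, measure it in every experiment.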